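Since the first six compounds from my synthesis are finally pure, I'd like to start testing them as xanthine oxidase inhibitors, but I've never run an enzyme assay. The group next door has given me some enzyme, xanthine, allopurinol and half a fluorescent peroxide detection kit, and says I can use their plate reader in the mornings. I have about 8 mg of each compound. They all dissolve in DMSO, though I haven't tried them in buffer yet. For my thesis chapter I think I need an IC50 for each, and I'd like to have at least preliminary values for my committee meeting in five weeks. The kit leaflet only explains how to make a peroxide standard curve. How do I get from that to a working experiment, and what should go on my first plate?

Use your first plate to find an enzyme dilution that gives a steady rate and confirm that allopurinol inhibits it. If the reader measures absorbance at 295 nm, I'd follow uric acid directly in UV-transparent plates, because antioxidant compounds can look like inhibitors in peroxide kits.

1. Prepare 50 mM phosphate buffer at pH 7.5, 10 mM xanthine in dilute NaOH, and 10 mM compound and allopurinol stocks in DMSO. About 1 mg of each compound is plenty.
2. Use 200 µL wells at 25 °C, with 50 µM xanthine and 1% DMSO final. Start with xanthine and read every 30 seconds for 15 minutes.
3. On plate one, run triplicates of six twofold enzyme dilutions from about 20 mU/mL, no-enzyme and no-xanthine blanks, and a middle dilution with 100 µM allopurinol. Choose a dilution that stays linear for five to ten minutes. Dilute enzyme fresh daily and keep it on ice.
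4. In spare wells, check each compound at 100 µM in buffer. Lower the concentration if it clouds or absorbs strongly.
5. Next, screen at 1, 10 and 100 µM, preincubating with enzyme for ten minutes. Include DMSO-only controls, allopurinol and compound blanks without enzyme.
6. For active compounds, run ten threefold dilutions in triplicate. Express blank-corrected initial slopes as a percentage of the DMSO control and fit a four-parameter logistic curve. Expect allopurinol around the low micromolar range, and report weak compounds as having an IC50 above the highest soluble concentration tested.

If you can't read at 295 nm, follow the same plan with the kit's probe and peroxidase, using less enzyme to stay within the standard curve. Also test each compound against a fixed amount of peroxide without xanthine oxidase, where a lower signal reveals interference.

Allow one week for setup, one for screening and two for three independent repeats, leaving one spare. Keep xanthine concentration and preincubation time fixed, since both can shift an IC50.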